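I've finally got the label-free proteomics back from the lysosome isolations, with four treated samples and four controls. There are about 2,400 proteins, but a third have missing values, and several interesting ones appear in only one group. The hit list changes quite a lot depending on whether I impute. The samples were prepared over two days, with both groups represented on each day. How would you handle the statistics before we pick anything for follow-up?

I'd make the main analysis limma without imputation, with treatment and preparation day in the model, and handle proteins seen in only one group separately. Missing values reflect both low abundance and chance, so imputing low numbers throughout can manufacture large fold changes.

First remove contaminants and decoys, log2 transform, and inspect PCA, missingness and lysosomal markers such as LAMP1, LAMP2 and cathepsin D for each sample. One weak isolation can explain many apparent absences. Median normalisation is reasonable if purity is similar. If it varies, compare with normalising to a panel of lysosomal membrane proteins, provided treatment doesn't alter them.

Test proteins with at least two peptides and values in at least three of four samples per group. Use eBayes with trend and robust enabled, and a Benjamini-Hochberg FDR of 5%, or 10% for an exploratory shortlist. Don't subtract the day effect beforehand, since the model handles it.

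For the remainder, list proteins detected in at least three samples of one group and at most one of the other. Report detection counts rather than fold changes, and rank by peptide evidence and intensity, since an abundant protein disappearing is far more convincing than one near the detection limit. Even four versus zero gives only p = 0.029 by two-sided Fisher's test before correction, so these remain candidates. Inspect their chromatograms, especially if identification relied on match between runs.

As a sensitivity check, run proDA, which models dropout directly and is the better main analysis if filtering loses much of your data. Prioritise proteins that hold up in both analyses, change in the same direction on both days and survive dropping any one sample.

I'd take five to ten forward, including the best presence or absence candidates, using targeted MS or blots on fresh isolations. Measure whole-cell lysate alongside to distinguish lysosomal recruitment from altered expression, and remember that accumulation can also mean undegraded cargo.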